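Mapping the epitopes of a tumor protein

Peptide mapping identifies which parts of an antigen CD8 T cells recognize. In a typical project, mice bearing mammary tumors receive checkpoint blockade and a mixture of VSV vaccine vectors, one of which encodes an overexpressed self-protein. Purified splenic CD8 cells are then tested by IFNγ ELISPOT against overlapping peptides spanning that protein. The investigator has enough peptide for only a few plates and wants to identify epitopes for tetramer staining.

Reserve the mapping plates for cells collected about 30 days after the final vaccination. The customary harvest at days 7 to 10 suits antiviral T cells, but responses to an encoded self-protein can continue to expand afterward. When its vector is only a fraction of the inoculum, an early map may be blank even though the protein contains useful epitopes.

Begin treatment early enough for the animals to reach that date. Collect cells on the same day from blockade-only mice and from mice given blockade with an equal total dose of irrelevant vector. Include unstimulated wells and a viral peptide, along with the tumor line and an unrelated line to check specificity. For each peptide, subtract the unstimulated count and scale to one million CD8 cells. Pursue peptides that exceed the vector control. If none does, repeat with the single vector at full dose before abandoning the protein.

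Evidence for the delayed rise is slim and rests on whole tumor cells as targets. Check it for peptides by testing one combined peptide pool at both day 10 and day 30.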